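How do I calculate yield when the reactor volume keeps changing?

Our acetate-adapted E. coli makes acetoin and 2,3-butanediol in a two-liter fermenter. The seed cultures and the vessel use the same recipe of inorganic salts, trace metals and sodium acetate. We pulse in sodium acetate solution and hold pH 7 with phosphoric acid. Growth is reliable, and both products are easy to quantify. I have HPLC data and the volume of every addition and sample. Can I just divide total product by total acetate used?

Yes, an ordinary mass balance is right for this run.

The thing to check before crediting product to acetate is whether the cells had anything else to make it from. Acetate cultures are often helped along with several grams per liter of yeast extract, which can provide nearly all the diol. Those cultures need an acetate-free control to reveal the background, and a change to defined medium with a starting dose of aspartate and vitamins to obtain real conversion.

Your seed medium, batch medium, feed and titrant contain no organic substrate except acetate. There is no supplement background to subtract, and a strain that already grows reliably needs no rescue. Go ahead as follows.

1. Express all substrate concentrations on the same basis. If you weighed sodium acetate or its trihydrate, convert to acetate so that the feed matches your HPLC calibration.

2. Reconstruct the volume at each sampling time from the starting volume, plus feed and acid, minus samples. Compare the last value with the harvest volume to check for evaporation.

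3. Calculate acetate consumed as the starting mass plus the mass fed, minus the mass remaining and the mass removed in samples. Each mass is a concentration multiplied by its corresponding volume.

4. Calculate each product formed as its final mass plus the mass removed in samples, minus any present just after inoculation.

5. Add acetoin and butanediol together, since cells interconvert them and their ratio can drift during a run.

6. Divide that sum by the acetate consumed, and report the result in g/g with the variation between independent runs.

Finally, compare your answer with the theoretical maximum of about 0.37 g/g, or 0.25 mol/mol. Falling well below it is normal. If you exceed it, look for an unrecorded pulse or a calibration error.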